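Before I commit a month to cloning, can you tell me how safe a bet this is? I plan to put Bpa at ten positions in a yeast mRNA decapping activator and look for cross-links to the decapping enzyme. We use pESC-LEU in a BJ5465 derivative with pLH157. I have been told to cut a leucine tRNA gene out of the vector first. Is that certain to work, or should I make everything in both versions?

Expect it to help, and make only the deleted version. In your system, that tRNA gene greatly reduces Bpa incorporation, and the modified vector supports cross-linking at many sites in different proteins. The support is bench experience rather than a documented comparison, so I cannot quote you a fold improvement. Nor will every position cross-link, since Bpa still has to lie close to the partner.

The mechanism is unknown. Extra leucine tRNA might interfere with amber decoding, or the deletion might change LEU2 expression or plasmid copy number. In pESC-LEU you benefit either way, whereas changing sites or adding Bpa leaves the vector problem in place.

Cut with HpaI and SfoI, remove the intervening segment and religate the blunt ends. Convert Flag to 3×Flag, replace GAL1–10 with your amber gene and its native promoter, and sequence. Grow at 30°C in SD with 0.5 mM Bpa to an A600 near 1.0. Irradiate half the washed cells in ice-cold 2% glucose at 365 nm for 15 minutes, and blot both halves.

Make the deletion this week and put all ten mutants into it.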